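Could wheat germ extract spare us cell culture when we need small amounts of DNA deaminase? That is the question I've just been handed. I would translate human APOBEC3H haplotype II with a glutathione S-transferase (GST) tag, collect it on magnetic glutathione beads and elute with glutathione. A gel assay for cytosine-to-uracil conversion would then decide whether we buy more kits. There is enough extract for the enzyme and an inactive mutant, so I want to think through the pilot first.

As drafted, the purchase hangs entirely on the eluate, and that bothers me. With GST-tagged haplotype I from Sf9 insect cells, the loaded beads edit DNA while the eluted material has no measurable activity. I have a different haplotype and a different source, so mine might go either way. If it follows that pattern, I'd reject a kit that makes functional enzyme. Holding back some beads is cheap protection.

After washing, I'll keep half the beads and elute the remainder. A stained gel will let me put equal enzyme into the two reactions. If the eluted band is feeble, recovery has to be improved first, or I'll merely be comparing more protein with less. Everything should happen on one day, given that the bound Sf9 fusion deteriorates with time at 4°C.

Both samples need to be in 100 mM Tris pH 7.5, 100 mM NaCl, 10% glycerol, 1 µM ZnCl₂ and 5 mM DTT. That means exchanging the eluate's buffer and making the beads up to a 50% slurry. My opening conditions will be 18 µL of sample plus 2 µL of 1 µM substrate, for 100 nM final, with both tubes spending the same two hours at 37°C. I must order the substrate, a fluorescent single strand with thymine directly before its sole cytosine.

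Afterward, uracil DNA glycosylase will remove any uracil, mild alkali will break the strand there, and a denaturing gel will resolve the shorter piece. The spare extract goes to the inactive E56A mutant, assayed on beads, in case something from wheat germ produces that band. I'll also process a uracil-containing oligo to verify the readout.

I'm fixing my decision rules now. If neither sample edits, I'll go through the buffer, preparation and detection before judging the kit. If the eluate edits, I'll recommend the kit for soluble enzyme in that buffer. If only the beads edit, I'll use it for fresh bead assays. For soluble enzyme I'll then switch to Strep-Flag-tagged haplotype II from human 293T cells, which comes off Strep-Tactin active with 2.5 mM desthiobiotin.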